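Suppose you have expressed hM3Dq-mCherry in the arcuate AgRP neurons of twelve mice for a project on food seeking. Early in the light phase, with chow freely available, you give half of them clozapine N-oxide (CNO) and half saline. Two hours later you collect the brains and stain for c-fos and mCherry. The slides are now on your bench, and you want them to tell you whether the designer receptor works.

A hasty verdict that these slides cannot answer the question would waste a good experiment. Some of you will have heard that c-fos can miss a working receptor in AgRP neurons. That happens with Gs-coupled DREADDs, which can phosphorylate CREB and drive days of feeding without detectable c-fos induction. Those experiments should be validated and powered on phosphorylated CREB, or pCREB.

But look at what we expressed. The receptor hM3Dq couples to Gq. It depolarizes these cells and induces c-fos, so the familiar stain is the right one.

Go ahead and count, with the slides coded. For each mouse, divide the cells positive for both c-fos and mCherry by all mCherry-positive cells, and multiply by 100. Compare CNO with saline, treating each mouse as one observation, and expect a gap of tens of percentage points if the receptor works. Reporter-only mice given CNO will tell you whether the drug alone contributes. Switching to pCREB could actually mislead you here, because Gq activation need not raise it detectably.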